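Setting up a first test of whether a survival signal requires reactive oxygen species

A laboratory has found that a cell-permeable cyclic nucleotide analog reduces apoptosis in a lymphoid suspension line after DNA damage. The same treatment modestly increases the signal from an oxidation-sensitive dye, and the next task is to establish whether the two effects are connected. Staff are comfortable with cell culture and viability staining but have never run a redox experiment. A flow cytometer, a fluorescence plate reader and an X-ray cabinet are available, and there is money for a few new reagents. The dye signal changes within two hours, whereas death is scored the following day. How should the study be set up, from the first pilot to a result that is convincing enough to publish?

Test whether removing the oxidant removes the protection. First find an X-ray dose giving 40 to 60% death next day, trying 2 to 10 Gy. Then find nontoxic antioxidant doses that abolish the two-hour dye rise, starting with 100 µM ascorbate and an unrelated agent such as PEG-catalase. Measure by flow on live cells, with unstained and peroxide controls.

Replace any antioxidant that kills unirradiated cells when combined with the analog. In B-cell precursor leukemia cells, N-acetylcysteine plus 8-CPT-cAMP causes apoptosis although each is tolerated alone, which mimics lost protection.

Next, run all eight combinations of analog, antioxidant and radiation, adding antioxidant an hour before the analog. Read oxidation early and annexin staining next day in sister wells. Across at least three independent experiments, test whether protection shrinks against matched controls, since antioxidants can themselves protect against radiation.

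For publication, confirm oxidation independently, for example by peroxiredoxin dimer blots, compare early with delayed antioxidant addition, and reproduce the reversal genetically, such as by catalase overexpression.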